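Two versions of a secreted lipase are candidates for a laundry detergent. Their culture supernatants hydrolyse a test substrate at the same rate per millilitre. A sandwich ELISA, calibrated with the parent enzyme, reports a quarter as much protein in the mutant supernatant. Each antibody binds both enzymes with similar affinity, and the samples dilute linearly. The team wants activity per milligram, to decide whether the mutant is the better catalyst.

Dividing activity by the ELISA reading assumes equal detection after capture, which separate affinities never establish. Capture might alter a distant epitope.

Let true concentration be C and response factor r. The reading is M = rC. Dilution by d gives rC/d, which remains linear. For activity A per millilitre, A/M = (A/C)/r, so r = 0.25 would create the entire fourfold advantage.

Therefore, purify both enzymes from the same host and process, quantify them by A280, and measure r = M/C in medium. If r is constant across dilutions, specific activity is rA/M. Otherwise, reassay each against itself.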